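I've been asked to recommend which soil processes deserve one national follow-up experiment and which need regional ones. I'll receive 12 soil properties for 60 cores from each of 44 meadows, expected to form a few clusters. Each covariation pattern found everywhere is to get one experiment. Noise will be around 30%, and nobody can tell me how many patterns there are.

My recommendation hangs on counting shared components. If I compared separate cluster PCAs, about half the identical ones would fail .95 congruence even at maximal agreement, and I'd commission redundant experiments.

I'll standardize by meadow and pick the cluster count and component total from scree tests with nothing shared. Since those often undercount weak components, I'll keep the second-best total as well. For each, I'll fit all meadows at once, holding some loadings equal everywhere and letting the others differ by cluster. Then I'll graph explained variance from all-common to all-specific and look for the flattening.

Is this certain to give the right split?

No. Even in simulated data, it succeeds only about half the time when the total comes from a scree test, compared with nearly nine in ten when it is known. Regional patterns that resemble each other can also come out as common.

I'll use the more interpretable total, recommend national experiments for components still common at the flattening, and mark as provisional any recommendation that changes under the other total.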